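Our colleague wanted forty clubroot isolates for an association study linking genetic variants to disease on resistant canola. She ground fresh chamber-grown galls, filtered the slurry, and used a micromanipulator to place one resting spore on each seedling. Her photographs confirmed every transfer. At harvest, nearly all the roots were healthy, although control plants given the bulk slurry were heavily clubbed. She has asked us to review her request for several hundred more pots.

Harvests like this arise because a lone resting spore seldom establishes infection, however accurately it is placed. More pots would mostly buy more healthy roots.

She should use her micromanipulator to collect whole spore-filled host cells. Each delivers thousands of spores, so most pots become infected, yet the isolates are usually nearly uniform. The likely explanation, still unproven, is that one genotype dominates a cell.

To release cells, she should gently shake chopped five-week galls in protoplast buffer with 1% cellulase and 0.5% pectolyase for 90 minutes, at room temperature in darkness. She must discard leaking or subdivided pieces and wash the rest individually until no stray spores show. Each cell is then vortexed gently with beads in 100 µL of water for about 12 minutes and applied to one pot of three six-day-old susceptible seedlings for five weeks.

Her association sequencing can double as the purity check if it reaches 40×, includes the parent and retains mixed calls. Any isolate exceeding about 1% mixed SNPs needs isolating again.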